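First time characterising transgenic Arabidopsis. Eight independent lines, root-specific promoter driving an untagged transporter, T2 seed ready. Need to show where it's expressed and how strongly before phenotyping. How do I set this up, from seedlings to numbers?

I'd use RT-qPCR on roots and shoots to rank all eight lines, then localise expression in the best two or three.

First, sow about 100 T2 seeds per line on selection and look for 3:1 segregation, which suggests a single insertion locus. Move about a dozen resistant plants per line to soil to find homozygotes by their T3 progeny.

For expression, sterilise seed, stratify for two to three days at 4 °C, and grow vertically on half-strength MS with 1% agar at 22 °C under long days. Omit selection so wild type can grow alongside. At ten days, cut below the hypocotyl and snap freeze roots and shoots separately, pooling about 20 seedlings from each of three plates per line. Nylon mesh on the agar makes harvesting much easier. Pooling averages out segregation, though you should confirm levels in homozygous T3.

Extract RNA, DNase treat it and reverse transcribe 500 ng, including no-RT controls. If the transporter is native to Arabidopsis, use one primer pair spanning the coding sequence and construct-derived UTR for the transgene, and another within the coding sequence for total expression. Check for 90 to 110% efficiency and normalise to PP2AA3 and UBC21. Plot each biological replicate as 2 to the power of minus delta Ct, and do statistics on delta Ct. Report root versus shoot expression, and use only the total assay for fold change over wild type.

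Take forward strong, medium and weak single-locus lines with little shoot signal, checking adult leaves, flowers and siliques too. For cell-level location, use whole-mount in situ hybridisation, or immunostaining if a good antibody exists. A promoter GUS fusion is technically easier, but takes new transformants and won't report position effects in these lines.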